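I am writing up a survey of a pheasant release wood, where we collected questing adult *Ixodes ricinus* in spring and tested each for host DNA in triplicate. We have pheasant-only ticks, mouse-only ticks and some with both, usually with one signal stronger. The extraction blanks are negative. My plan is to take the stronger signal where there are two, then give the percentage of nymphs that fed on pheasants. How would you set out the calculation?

Results like yours arise because an adult has fed twice, and DNA from either meal may linger in its gut cells. Larval remnants can cross two molts and supply something like half of detections, sometimes with no trace of the nymphal host. A pheasant-only tick therefore need not have fed on a pheasant as a nymph, and signal strength cannot order two meals.

Once you have excluded assay cross-reaction, keep both hosts in your mixed ticks. Count each host once per tick, and divide pheasant detections by all host detections. Report this as a share of detected meals, "larval or nymphal, stage unresolved."

Next, assay comparable questing nymphs to obtain the pheasant share of larval meals, L. With your adult share A, calculate (A − fL)/(1 − f) over a wide range of f, the larval fraction of adult detections. Reject values giving negative shares, and claim only what holds throughout, assuming similar detectability. Confirm nymphal feeding by examining pheasants.

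Carryover is sparsely documented and varies between laboratories, so test it in adults with known, different meals.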